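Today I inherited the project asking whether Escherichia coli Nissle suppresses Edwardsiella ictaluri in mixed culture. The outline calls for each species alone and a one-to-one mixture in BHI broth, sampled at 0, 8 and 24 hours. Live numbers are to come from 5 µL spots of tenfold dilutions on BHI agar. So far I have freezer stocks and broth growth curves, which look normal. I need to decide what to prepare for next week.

The agar needs my attention first. Good broth curves do not tell me that single E. ictaluri cells will grow on a plate, and on unsupplemented BHI this organism can come up as uncountable patches. Catalase brings back individual colonies, presumably by destroying peroxide that lone cells cannot handle.

This could distort my comparison as well. E. coli makes catalase and might shelter its neighbours in the mixed spots, while my Edwardsiella controls would get no help. Real suppression could disappear. I will therefore put bovine liver catalase, at 100 U/mL, into every counting plate.

For half a litre I need 50,000 units, which is 12.5 mg if our powder is 4,000 U/mg. I will dissolve it on the day, pass it through a sterilizing filter, and add it only when the autoclaved agar is down to 45–50 °C. After a gentle mix I will pour immediately, then box the set plates in the cold room.

I am relying on an observation in one strain, with an untested mechanism, so this week I will spot one pure series on both supplemented and plain agar. I want distinct colonies declining about tenfold per dilution. If both deliver that with equal counts, I can skip the enzyme. If even the supplemented spots jump from patches to nothing, I will check the catalase for bubbling in hydrogen peroxide and pour again.

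I may not need selection, because E. ictaluri should look yellowish beside E. coli on this agar. Plating each alone will settle that. If Nissle looks too similar or swamps the spots, I will combine a selective agent with catalase and measure recovery against catalase-only plates. Agreement with plain BHI could just mean that both had failed.

For the real run, I will grow three cultures per condition and spot everything on a single batch. The plates go at 30 °C, with an overnight look and another at 48 hours to fix a stable reading time. Counting only separate colonies, I will calculate CFU/mL as the spot average times the dilution factor divided by 0.005, then compare mixed and pure cultures at each time.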